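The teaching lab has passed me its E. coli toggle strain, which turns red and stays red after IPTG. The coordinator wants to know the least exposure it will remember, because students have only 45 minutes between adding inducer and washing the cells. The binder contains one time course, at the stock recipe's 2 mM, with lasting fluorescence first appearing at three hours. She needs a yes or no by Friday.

A quick "no, it takes three hours" would mistake a property of the recipe for a limit of the strain. The 2 mM dose works with long incubations, but a short one probably needs LacI shut down faster and more fully. Five times as much can bring hours down to half an hour or so. That isn't established for every toggle, so I'll check ours.

I'll set up 2, 5, 10 and 20 mM and sample each at 15, 30, 45, 60 and 180 minutes, tracking growth too. Failure at 5 mM won't tell me what 10 will do. Every sample gets two washes and several doublings in plain broth, as does a no-feedback construct that ought to lose its color. I'll count red cells against uninduced ones, including the faint positives.

A quarter switching would do for class. I'll find the earliest time achieving that at each dose, going higher while it helps and is tolerated, then confirm the color lasts until students look. She'll get the time, dose, fraction and readout delay together.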